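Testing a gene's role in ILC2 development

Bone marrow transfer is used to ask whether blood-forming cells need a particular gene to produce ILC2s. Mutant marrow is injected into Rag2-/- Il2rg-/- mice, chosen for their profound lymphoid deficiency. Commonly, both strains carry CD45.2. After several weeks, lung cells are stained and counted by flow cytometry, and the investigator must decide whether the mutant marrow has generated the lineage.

Finding Lineage- CD127+ Gata3-high cells does not answer the question, because the host lung can retain immature cells with that phenotype. They matter little beside robust reconstitution, but can account for all of a small population, consistently across mice. The essential safeguard is to require ST2 and CD25, which they lack, and to judge the result against untransplanted hosts.

1. If possible, choose a congenic allele or reporter that distinguishes the host from every donor. This settles origin, although maturity must still be shown. CD45.1 competitor marrow does not distinguish a CD45.2 mutant from a CD45.2 host.

2. Prepare mutant recipients, wild-type recipients and untransplanted hosts with identical conditioning. One option is two 200 cGy doses four hours apart, followed the next day by two million marrow cells. Stain all groups together at six weeks. Irradiation cannot be assumed to clear the host cells.

3. Select live CD45+ Lineage- CD127+ Gata3-high RORγt- cells, and then the ST2+ CD25+ subset. This last gate should be essentially empty in untransplanted hosts and clearly occupied in wild-type recipients. Record absolute numbers as well as percentages.

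4. Verify engraftment separately, for instance through donor B or T cells, particularly if hosts were not irradiated.

5. Accept ST2+ CD25+ cells clearly above background as evidence of donor ILC2s. Gata3-high cells without these markers may be host cells, arrested donor cells or donor cells with altered marker expression. Report them as inconclusive until a donor label or genotyping of sorted cells resolves their source.

6. In competitive designs, add a wild-type CD45.1 plus wild-type CD45.2 group, matched for conditioning and timing, since either marrow may have an advantage. Within each mouse's mature gate, divide CD45.2 by CD45.1 values for counts and marker intensities, then compare mutant and control ratios.

Knowledge of the residual population comes only from descriptive cytometry of unirradiated lungs, and some laboratories do not detect it. Its general frequency and function are unknown, so measure it in the colony and tissue under study.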